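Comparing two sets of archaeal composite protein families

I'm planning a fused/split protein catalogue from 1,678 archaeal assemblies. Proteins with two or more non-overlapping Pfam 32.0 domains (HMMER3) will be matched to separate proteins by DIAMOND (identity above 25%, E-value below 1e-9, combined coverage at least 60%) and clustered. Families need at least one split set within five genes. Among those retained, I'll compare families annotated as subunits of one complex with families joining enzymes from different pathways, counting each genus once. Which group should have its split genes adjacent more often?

Let's start with why split genes would stay together. Subunits of one complex are needed at the same time and in matched amounts, so archaea often keep them in operons, frequently side by side. Enzymes from different pathways have much less reason to remain neighbours when genomes rearrange.

Now, what might we miss? Some real fusions will fall below 25% identity or lack two recognised Pfam domains, which shrinks the catalogue. But we are measuring adjacency within the families we retain. To reverse the ranking, the losses would have to strongly favour adjacent subunit pairs or dispersed cross-pathway pairs. Detection depends on sequence and has little direct connection to gene position, so a bias that large is unlikely.

Next, we have required one split set within five genes, which enriches both groups for neighbours. That matters for a family found in only one or two genera, where the qualifying set supplies much of its score. For widespread families, one nearby set leaves all the others free to be scattered. We should therefore expect a narrower gap, but the filter doesn't force the groups to match.

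So we expect the families annotated as subunits of one complex to have adjacent split genes more often. We can score each family as the fraction of genera with split sets in which the genes are adjacent, including distant sets in the denominator, and describe the difference as applying to the retained families.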